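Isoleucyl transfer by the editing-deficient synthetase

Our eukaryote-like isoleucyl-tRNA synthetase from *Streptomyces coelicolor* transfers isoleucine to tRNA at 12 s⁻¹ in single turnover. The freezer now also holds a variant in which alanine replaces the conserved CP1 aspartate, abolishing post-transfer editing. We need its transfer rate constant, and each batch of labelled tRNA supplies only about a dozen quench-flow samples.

1. Plan for about 4 s⁻¹, one third of the wild-type rate. This substitution can slow transfer despite lying far from the synthetic site, so wild-type timings may miss the plateau. The *E. coli* mutant keeps its transfer rate, but is an unreliable guide to other orthologues.
2. Test that guess, because the evidence for it is thin. Mix preformed enzyme-bound adenylate with limiting labelled tRNA, and quench at 170 ms and 2.3 s, about three and forty wild-type half-lives.
3. Subtract background and divide the early product by the late product to obtain f. A value near 0.88 means unchanged transfer, and 0.5 means threefold slowing.
4. Calculate k = −ln(1 − f)/0.17 s. Sample at 0.25, 0.5, 1, 2 and 4 times 0.693/k to span the rise. For 4 s⁻¹, use roughly 45, 85, 170, 350 and 700 ms.
5. Fit y = y₀ + A(1 − exp(−kt)) and confirm the plateau, since an uncertain amplitude makes k uncertain.
6. Repeat with twice the enzyme. An unchanged k excludes rate-limiting binding.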